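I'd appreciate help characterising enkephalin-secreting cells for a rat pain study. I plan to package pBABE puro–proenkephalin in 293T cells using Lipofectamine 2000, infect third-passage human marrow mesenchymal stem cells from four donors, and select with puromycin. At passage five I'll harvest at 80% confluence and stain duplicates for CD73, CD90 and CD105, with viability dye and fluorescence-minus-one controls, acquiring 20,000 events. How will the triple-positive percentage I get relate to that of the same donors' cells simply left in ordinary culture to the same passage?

Matching passage number will not quite match the cells' histories, so I would first consider whether infection and selection age them enough to alter the staining. The pBABE vector infects only dividing cells. If roughly 20–50% are transduced, the survivors need about one or two extra doublings to replace those killed by puromycin, and even 10% transduction costs only a little over three. At roughly two to four days per doubling, your selected cultures may reach harvest several days to two weeks later, perhaps with more large, flat cells.

That could affect growth or differentiation, but CD73, CD90 and CD105 are insensitive to it and generally persist even as marrow stromal cells approach senescence. Their signals commonly sit roughly ten to a hundred times above background, so even a halving of CD105, the likeliest to dim, would move few cells across your gate. There is also no strong reason to expect proenkephalin to switch these markers off.

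Selection could also leave dying cells in the sample. However, a suitable puromycin dose kills sensitive cells in roughly two to five days, whereas reaching passage five will probably take two weeks or more. Medium changes, passaging and your viability gate should remove them, while resistant cells continue making protein. This assumes that your packaging supplies gag-pol and an envelope that enters human cells, such as amphotropic or VSV-G. Otherwise you would see wholesale death during selection.

I expect the triple-positive percentage to be essentially the same as in each donor's untreated cells, probably around 95% or higher in both if the starting cultures are good, with differences of a few points at most. With 20,000 events, counting error is only about 0.2 percentage points, smaller than gating and donor variation. That result would show a retained surface phenotype, while differentiation capacity and enkephalin secretion would each need their own assay.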